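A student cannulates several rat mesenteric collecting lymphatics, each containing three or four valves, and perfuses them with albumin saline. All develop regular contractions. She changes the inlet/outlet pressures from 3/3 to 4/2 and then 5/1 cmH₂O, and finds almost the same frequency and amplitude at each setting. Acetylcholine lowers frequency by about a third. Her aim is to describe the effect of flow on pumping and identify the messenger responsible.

Question 1. Do her recordings show that these lymphatics cannot respond to flow?

No. Intact segments this long seldom respond to such gradients, and acetylcholine shows that the endothelium works. Since Q = ΔP/(pipette resistance + vessel resistance), length reduces flow and hence shear. That explanation is likely but unproven, and she can check it by trying a short segment.

Question 2. What should she change?

She should cut two-valve segments, most of which slow without supplements. If she needs long ones, she should fill the tubing, pipettes and lumen with 0.5% albumin saline containing 1 mM L-arginine. This nitric oxide precursor usually brings out inhibition, which she must report as enhanced.

Question 3. Can she then identify the messenger by adding L-NAME to the supplemented vessels?

She cannot do so reliably, because arginine often outcompetes 100 µM L-NAME, while 1 mM L-NAME itself weakens contractions. She should measure flow responses in separate, unsupplemented two-valve vessels before and after 20–30 minutes of 100 µM bath L-NAME. Loss of inhibition would implicate nitric oxide.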